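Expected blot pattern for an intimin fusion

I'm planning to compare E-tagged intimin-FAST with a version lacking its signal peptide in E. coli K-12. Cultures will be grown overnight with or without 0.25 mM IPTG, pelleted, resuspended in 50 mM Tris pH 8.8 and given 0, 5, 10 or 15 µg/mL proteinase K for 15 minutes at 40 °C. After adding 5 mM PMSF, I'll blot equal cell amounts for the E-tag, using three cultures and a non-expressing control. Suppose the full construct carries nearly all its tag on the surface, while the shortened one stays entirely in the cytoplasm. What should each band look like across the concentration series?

Your 5 to 15 µg/mL of proteinase K is about 0.2 to 0.5 µM. Assuming roughly a billion cells per mL with ten thousand fusions each, the exposed tag is around 0.02 µM. Other surface proteins will compete, but the enzyme turns over and works well at pH 8.8 and 40 °C, so it should not run short. An accessible tag should be cut substantially within 15 minutes.

The main concern is whether the protease could also reach the cytoplasmic version. Tris can loosen the outer membrane, but a 29 kDa enzyme is about fifty times over the porin limit and would still have to cross the inner membrane. You have no EDTA, lysozyme or detergent, and this brief warming should not lyse K-12. About half the fusion would have to be in broken cells to halve the band, whereas the few percent plausibly damaged in an overnight culture would barely show.

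Digestion could also occur at lysis, because proteinase K remains active in SDS. However, 5 mM PMSF is at least a ten-thousand-fold excess. Although it hydrolyses over minutes to tens of minutes at this pH, inhibition is covalent and should be largely complete before it runs out. Add it from an anhydrous stock, allow a few minutes, and heat promptly once the sample buffer is in.

In induced cultures, the full construct should give a strong band without protease that fades across the series to faint or absent at 15 µg/mL. Most may already be gone at 5 µg/mL, and tagged fragments may appear with partial digestion. The version without a signal peptide should stay at essentially the same size and intensity in all four lanes. Compare each with its own zero-protease lane, since their starting amounts may differ. Uninduced cultures should show little or nothing, with any leaky expression following the same patterns, and the non-expressing control should have no specific band.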